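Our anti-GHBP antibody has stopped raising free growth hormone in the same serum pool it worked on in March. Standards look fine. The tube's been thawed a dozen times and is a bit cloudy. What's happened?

Most likely the antibody has aggregated through repeated freezing and thawing and lost blocking activity. That assumes the cloudy tube is the antibody. If it is the serum, suspect the pool first. Good standards only show that the GH detection step works.

1. Aggregated antibody leaves less active material to displace GH. Spin it at about 14,000 g for ten minutes at 4°C and, if it is carrier-free, compare the supernatant's A280 with the expected value (about 1.4 for 1 mg/ml IgG). A pellet and lost protein support this, although normal readings do not prove activity. Replace it, ideally from the same lot.
2. The serum may have deteriorated. Repeated thawing precipitates lipoproteins and can damage GH or GHBP, leaving less complex to disrupt. Compare total and baseline free GH with March. Lower total GH or a higher free fraction means you need an untouched aliquot or a new pool.
3. Microbial growth can also cloud either tube, particularly without preservative. Look at a drop under the microscope and discard the stock if it is contaminated, because filtering will not undo proteolysis.

The quickest way to settle it is one run comparing old and fresh antibody in both the current pool and a previously unthawed aliquot, each with an isotype control. If only fresh antibody works, the old stock is spent. If both work only in untouched serum, the pool is at fault.

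Include recombinant GH premixed with GHBP, at roughly 5 ng/ml and 1 to 2 nM, alongside GH alone. This also stands in if you have no untouched serum. If GHBP fails to lower free GH, check the separation step, especially any change in filter lot, incubation time or temperature.

Store the replacement in single-use aliquots as the supplier directs, and keep serum aliquots at −80°C. Repeat any negative experiments done with the suspect tube since it last worked.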